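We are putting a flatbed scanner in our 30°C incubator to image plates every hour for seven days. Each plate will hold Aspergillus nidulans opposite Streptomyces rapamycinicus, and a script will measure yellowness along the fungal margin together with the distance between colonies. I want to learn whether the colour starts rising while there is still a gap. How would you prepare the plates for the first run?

The natural first attempt is to scan minimal agar plates and boost the contrast later. Yet a scanner relies on visible colour too, and this pair's contact-free yellowing seems far less apparent in crowded mycelium than in thin growth, where it is plain. A flat trace could therefore mislead you. Make the base from nutrient-free agar and set two food plugs into it on opposite sides. Inoculate A. nidulans on an Aspergillus minimal plug and the bacterium on M79. Scan fungus-only plates in the same run, and date the onset from when the facing margin becomes yellower than those controls.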